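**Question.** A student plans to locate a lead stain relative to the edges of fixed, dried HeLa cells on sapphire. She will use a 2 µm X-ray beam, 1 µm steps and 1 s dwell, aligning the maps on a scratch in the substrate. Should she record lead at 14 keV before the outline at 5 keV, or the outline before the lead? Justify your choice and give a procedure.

**Model answer.** Her reference boundary and her signal come from different passes over one object. If the pass that records a boundary also moves it, anything measured later is judged against an edge that no longer exists.

The 5 keV pass can do this, shrinking cells despite fixation and drying, probably through radiation damage. Surface stain mapped afterwards would appear to be cytoplasmic. The scratch corrects displacement of the whole sample, but not deformation of a cell. The evidence is qualitative and varies between laboratories, so she must test her own preparation.

She should photograph each cell, record the 14 keV map first with full spectra, and record the 5 keV map last, using the shortest dwell that outlines a spare cell clearly. A second photograph should reveal any change in dimensions. If the outline differs from the first scan's zinc edge by more than about 2 µm, she should lower the dose or rely on that earlier edge. Since lead's Mα line overlaps sulfur's Kα, phosphorus offers a cleaner outline where lead is abundant, though it shares any shrinkage during the 5 keV scan.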